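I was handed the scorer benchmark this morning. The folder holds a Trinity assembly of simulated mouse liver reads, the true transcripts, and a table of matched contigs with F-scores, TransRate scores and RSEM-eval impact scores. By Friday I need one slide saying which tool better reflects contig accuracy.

A quick slide with one correlation per tool could mistake the handling of redundancy for skill at grading sequences. Correct but redundant contigs sink to the bottom when a better contig takes their reads, and removing them can reverse the ranking.

My slide therefore needs two panels, each with its row count and both Spearman correlations. One will cover every matched contig. The other will omit contigs that either tool puts at the bottom, meaning TransRate's minimum or a nonpositive impact score. If the panels disagree, my headline will say that the ranking depends on those contigs.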